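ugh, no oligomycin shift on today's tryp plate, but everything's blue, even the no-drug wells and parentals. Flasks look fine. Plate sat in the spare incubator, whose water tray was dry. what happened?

Most likely the cells died or stalled in the spare incubator. Blue no-drug wells mean little dye was reduced, so this plate says nothing about oligomycin.

1. Evaporation is my first bet, since the dry tray lets small wells concentrate quickly. Look for low volumes, especially at the edges. Refill the tray and let it equilibrate overnight.
2. The spare's CO2 or temperature may also be off, particularly if the center wells are full but dead. Check both independently, as HMI-9 turns alkaline without CO2.
3. Too few cells or too short a dye incubation would leave sparse but swimming parasites. Recheck the dilution and give the dye up to 24 hours.
4. If cells are plentiful and motile, suspect the alamarBlue. A fresh aliquot and the old one should both turn dense flask culture pink within a few hours.

Put the plate under the microscope first, because that quickly separates dead cells from a seeding or dye problem.

Repeat in the incubator your flasks use, with 200 µL per well and PBS in the outer wells. For bloodstream forms, seed about 5,000 per mL and add dye at 48 hours, after checking that the controls have grown. Include wells with and without solvent, keeping it below 0.5%. If even solvent-free wells fail there, try fresh medium and another batch of plates.

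If a healthy plate still shows little shift and you're looking for partial ATPase loss in bloodstream forms, pilot carboxyatractyloside, which blocks the enzyme's ATP supply and can give a larger shift than oligomycin.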